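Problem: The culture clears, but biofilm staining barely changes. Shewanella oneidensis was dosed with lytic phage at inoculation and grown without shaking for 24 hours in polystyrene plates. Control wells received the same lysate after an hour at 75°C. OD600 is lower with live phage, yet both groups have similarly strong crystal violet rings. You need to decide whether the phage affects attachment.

Likely cause: Heated lysate can promote biofilm too, so using it as the reference can mask stimulation and overstate removal.

Remedy: Repeat with equal volumes of live stock (P), heated stock (H), and plain medium (U). From each experiment's blank-corrected means, report 100 × (P − U) / U for live phage and, separately, 100 × (H − U) / U for heated stock.

Confirmation: Results vary among laboratories, so check H/U on your own plates. A ratio clearly above one shows that your original reference was inflated.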